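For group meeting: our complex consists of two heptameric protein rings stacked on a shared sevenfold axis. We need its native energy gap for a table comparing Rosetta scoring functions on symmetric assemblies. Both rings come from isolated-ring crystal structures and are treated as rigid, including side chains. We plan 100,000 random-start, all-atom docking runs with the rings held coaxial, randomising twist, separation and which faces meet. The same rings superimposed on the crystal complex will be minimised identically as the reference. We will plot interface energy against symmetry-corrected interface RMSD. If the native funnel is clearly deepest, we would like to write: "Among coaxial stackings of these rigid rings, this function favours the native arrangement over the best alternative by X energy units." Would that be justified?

My first concern is sampling, because a gap to the best alternative means little if the search could have missed that alternative. But rigid, coaxial rings have only two continuous degrees of freedom, twist and separation, plus at most four face pairings. Sevenfold symmetry reduces the unique twist to about 51 degrees. That leaves roughly 25,000 starts per pairing, or nearly 500 per degree. At an illustrative radius of 50 Å, one degree moves an atom less than 1 Å, and separation is then optimised towards contact. Even narrow all-atom minima should be visited many times, and frozen side chains leave no hidden packing search.

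Next I wonder whether the reference has an unfair advantage. It would if it carried side chains moulded to the bound interface while the decoys did not. Here it uses the same isolated-ring coordinates and the same minimisation, so it belongs to the same landscape. Starting it near the answer only locates the native minimum, and the competing minima are searched densely enough for a fair comparison. Unbound side chains might clash and weaken the native score, but that is part of the rigid-ring problem being reported.

Could the best alternative be the native in disguise? A rotation by one subunit would look distant under naive RMSD, but the symmetry correction handles that. The alternative just means the lowest minimum outside the native funnel. Interface energy is also a suitable measure, since the rings' internal energies are constant and cancel in the difference.

That leaves overclaiming. Tilted, offset or repacked arrangements might score better, but the sentence explicitly restricts itself to coaxial stackings of these rigid rings. It also gives the gap in this function's own units, without calling it a binding free energy or assuming that different functions share a scale.

I can't find a risk that undermines the claim as worded. We should run it as planned, and if the native funnel is clearly deepest, the sentence is justified.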